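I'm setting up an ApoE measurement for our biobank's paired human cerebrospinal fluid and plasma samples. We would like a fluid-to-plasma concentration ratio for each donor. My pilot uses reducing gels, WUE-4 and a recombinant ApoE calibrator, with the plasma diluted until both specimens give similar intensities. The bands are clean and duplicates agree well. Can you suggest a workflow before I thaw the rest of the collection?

Build a neuraminidase step into the workflow. ApoE in cerebrospinal fluid is generally more sialylated than in plasma, and WUE-4 responds weakly to sialylated forms even on denaturing blots. Your ratios could be reproducibly too low, whatever calibrator you use.

Prepare two identical tubes from every specimen in SDS-free digestion buffer. Put broad-specificity neuraminidase in one, leave the other as a mock, and start with 60 minutes at 37°C. Load a donor's four tubes on the same gel, adding a lane of enzyme alone. Accept the digestion once the slow bands have shifted down and longer incubation adds no intensity. Dilute anything that now exceeds the linear range.

Total the ApoE bands, adjust for dilution and loaded volume, and report digested fluid signal divided by digested plasma signal. Record digested / mock for each specimen too, since unequal gains reveal the bias.

Support for this approach comes from liver cultures, and there is no established correction factor. Check a few donors by mass spectrometry of unglycosylated peptides before committing the collection.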